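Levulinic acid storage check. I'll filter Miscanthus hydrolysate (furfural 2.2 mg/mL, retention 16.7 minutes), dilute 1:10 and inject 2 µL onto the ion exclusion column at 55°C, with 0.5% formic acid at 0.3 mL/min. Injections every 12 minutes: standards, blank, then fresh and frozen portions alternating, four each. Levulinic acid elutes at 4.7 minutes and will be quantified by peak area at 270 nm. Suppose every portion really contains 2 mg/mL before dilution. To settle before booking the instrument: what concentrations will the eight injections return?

The number to check is the gap between your two retention times. Furfural takes 16.7 minutes, but you inject every 12, so it is still on the column when the next sample goes in. With continuous isocratic flow, it emerges 16.7 minus 12, or 4.7 minutes, into the following run, exactly under levulinic acid.

The overlap matters because of the wavelength. Levulinic acid has only a weak ketone absorption at 270 nm, roughly 20 to 25 per molar per centimetre, while conjugated furfural is near its maximum, at roughly 13,000. Your hydrolysate contains about 23 mM furfural and 17 mM levulinic acid, and dilution leaves that ratio unchanged. Furfural should therefore contribute roughly 700 to 800 times the acid's area. Its peak will be broader, but even a small part falling within the integration window would overwhelm the measurement.

The sequence hides this at first. Assuming the standards contain only levulinic acid, they and the blank will look fine, and the first fresh portion has no hydrolysate ahead of it. Every later portion inherits furfural from its predecessor.

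Expect the first injection to return about 2 mg/mL after dilution correction, and the other seven to return impossible values, very roughly 1,500 mg/mL, or be flagged as beyond calibration. Since the only clean injection is fresh, the fresh mean would be about three quarters of the frozen mean, falsely suggesting a storage effect. Before booking, run one hydrolysate for 40 minutes or so to locate the last peak, then set the injection interval beyond it, probably at least 20 to 25 minutes. Confirm that a blank injected straight after hydrolysate is flat at 4.7 minutes. With that change, and no other compound under the acid peak, all eight should return about 2 mg/mL.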